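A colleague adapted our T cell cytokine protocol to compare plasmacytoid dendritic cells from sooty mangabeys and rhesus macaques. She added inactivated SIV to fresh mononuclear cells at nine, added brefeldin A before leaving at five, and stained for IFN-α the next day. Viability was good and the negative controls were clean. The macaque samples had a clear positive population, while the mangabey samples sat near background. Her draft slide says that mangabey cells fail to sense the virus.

These data cannot support that slide, because the cells were free to secrete for eight hours. Inactivated SIV switches on IFN-α strongly within two hours in both species. By five o'clock the mangabey response would have been waning, with much of its product already in the medium, whereas macaque cells would still have been making protein to trap. Good viability and clean controls cannot reveal this loss.

She should repeat the experiment with 10 µg/mL brefeldin A added two hours after the virus, harvest at 18 hours, and include 10 µM CL097 as a positive control. She should keep using freshly drawn blood, as mangabey cells reportedly respond poorly after standing a few hours.

Timing is not proven to explain the whole difference, so the same draw should also supply four- and eight-hour blocks, plus unblocked wells for IFN-α mRNA at 2, 4, 8 and 18 hours. Strong early transcription would show that the cells do sense the virus. The slide should then describe how large the response is and how long it lasts.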